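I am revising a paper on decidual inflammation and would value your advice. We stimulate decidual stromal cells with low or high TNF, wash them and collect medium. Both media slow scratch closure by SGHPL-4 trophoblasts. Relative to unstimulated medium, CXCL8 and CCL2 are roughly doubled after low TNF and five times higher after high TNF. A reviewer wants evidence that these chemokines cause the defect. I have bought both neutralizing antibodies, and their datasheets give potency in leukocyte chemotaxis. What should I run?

Look for the antibody dose that leaves a normal amount of chemokine active. Trophoblast migration appears to benefit from baseline CXCL8 and CCL2 while suffering from an excess. Blocking everything can therefore look just like blocking nothing. Your datasheets describe blockade and cannot tell you which dose restores movement.

First, calculate 1 − control/treated for each factor. You would aim to block about half in the low-TNF medium and four fifths in the high-TNF medium. Use this untested estimate only to rank the media.

Next comes the essential experiment. Titrate in the scratch assay at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, shifting the range for antibody potency and chemokine load. Keep steps to twofold or less, since one doubling may pass the useful window. Test each antibody separately and both together, as the combination may need less of each. Run every dose in unstimulated medium as well as both stimulated media. Give each medium isotype wells matched for total IgG, and include a serum positive control.

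Using percentage closure, calculate:

Rescue = (treated with antibody − treated with isotype)/(control with isotype − treated with isotype).

Keep the isotype control as your target, because two antibody-treated groups can match simply by both being slow.

For each medium, select the smallest dose giving nearly full rescue without slowing unstimulated wells. Confirm it and the doses on either side with independent collections, and retitrate when chemokine levels change. The high-TNF dose may overshoot in low-TNF medium.

Rescue that fades at higher doses, with slowed controls and inactive isotype, points to over-neutralization. If controls slow without any rescue, try lower and intermediate doses before pursuing other mediators.

Support for this model is limited, and nonspecific antibody effects remain possible. Add graded recombinant chemokines to unstimulated medium to see whether your measured excess reproduces the defect. Any invasion assay will need its own titration.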